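In E. coli DH5α, cloning feedback-resistant mycobacterial trpE (Ser67Ala or His170Asn) under the always-on hsp60 promoter of shuttle vector pMV262 consistently fails, even though the wild-type gene clones. These variants encode an anthranilate synthase that escapes normal inhibition by tryptophan. The usual route of building the plasmid in E. coli first would lead you to abandon constructs that work in Mycobacterium bovis BCG.

The likely explanation is that unregulated enzyme activity harms E. coli.

For these constructs, electroporate the ligation directly into BCG. This yields correct clones of both variants, though its efficiency isn't established. The following recipe is workable.

1. Before ligation, treat the cut vector with 0.5 µL alkaline phosphatase for 30 minutes to limit self-ligation.
2. Electroporate the ligation into competent BCG. As conventional starting conditions, desalt the DNA and pulse at 2.5 kV, 25 µF and 1,000 Ω in a 0.2 cm cuvette. Let the cells recover in antibiotic-free broth, then plate them all.
3. Select on 7H11 agar with 25 µg/mL kanamycin at 37°C for three weeks.
4. Verify clones by colony PCR, restriction digestion and sequencing. Amplify across vector-insert junctions so that the chromosomal gene cannot give a false positive.

Whether the failure extends to other feedback-resistant trpE alleles, close mycobacterial counterparts, other cloning strains or other shuttle vectors with always-on promoters isn't established. In those cases, save most of each ligation and check first. Transform one batch of E. coli with small portions of matched wild-type, variant and vector-only ligations. Compare colony counts, screen for insert orientation, and sequence the promoter and insert, since colonies alone do not show that a construct is intact.

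If intact variant clones appear, continue through E. coli. If the wild type also fails, troubleshoot the ligation and cells. If only the wild type gives correct clones, first try electroporating the saved variant ligation into your mycobacterium. Rescue in hosts other than BCG isn't established. For other deregulated enzymes, include a wild-type control without assuming failure.

E. coli remains the right route for wild-type trpE in pMV262. It also works for making both variant proteins from the inducible vector pET30a+ in strain BL21(DE3), where a workable induction is 0.02 mM IPTG for 16 hours at 20°C. If you need only the protein, use that system. If you need either pMV262 variant in BCG, prepare competent BCG beforehand and electroporate the ligation directly.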